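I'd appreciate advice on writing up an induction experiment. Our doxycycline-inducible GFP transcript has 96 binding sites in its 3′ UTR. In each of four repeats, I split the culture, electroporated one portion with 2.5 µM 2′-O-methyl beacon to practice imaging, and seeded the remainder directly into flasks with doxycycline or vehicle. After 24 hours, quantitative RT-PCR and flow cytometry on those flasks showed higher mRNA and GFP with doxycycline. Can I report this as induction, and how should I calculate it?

Yes, you can. A beacon dose like that can boost a tagged transcript and its protein in cells that have been loaded with it. Your measurements come from flasks that never received any, so the usual interpretation stands.

Normalize reporter Ct values to a stable reference gene, subtract each repeat's vehicle ΔCt, and report fold induction as 2^(−ΔΔCt), assuming near-complete amplification efficiency. For protein, compare background-subtracted median GFP within each repeat. Calculate confidence intervals on the log scale across the four pairs, and attribute the increase to doxycycline.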